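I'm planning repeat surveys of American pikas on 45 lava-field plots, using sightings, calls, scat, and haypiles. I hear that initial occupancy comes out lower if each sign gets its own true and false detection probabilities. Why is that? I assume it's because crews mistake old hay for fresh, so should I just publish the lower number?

It does drop, by about a quarter against the standard pooled model, but the reason isn't settled. Misjudged old sign and calls from outside the plot are both possibilities. The model could also be dismissing real sign on lightly used plots, so lower needn't mean more accurate.

Keep yes/no records per sign, plot, and visit, and grade each observation as unambiguous (such as a sighting) or ambiguous (such as a call). Fit sign-specific detection twice, once allowing false positives for ambiguous observations only and once allowing none. Publish both estimates.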